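When does subtracting a control remove part of the answer? Consider plastic coated with a dye that kills bacteria under light. Uncoated, roughened plastic also depletes bacteria from water, probably by adhesion, although the coated material barely does so in darkness. Subtracting the uncoated loss understates the killing. Any control with its own push toward the outcome can mislead this way.

Apply this to a worked case.

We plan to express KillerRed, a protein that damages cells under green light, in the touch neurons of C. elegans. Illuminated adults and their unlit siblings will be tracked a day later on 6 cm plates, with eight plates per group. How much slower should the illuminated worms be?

The unlit siblings correspond to the uncoated plastic: they are presumed inactive, yet have a foreign protein in the relevant neurons. If it slows them, we will underestimate the neurons' contribution, perhaps to zero. The remedies differ, though. A dark run rescues the disinfection experiment, while ours needs animals without the protein.

A comparable tool, miniSOG, can impair crawling when expressed in touch neurons even without light, so siblings may match through a shared defect. The mechanism is unknown and laboratories disagree. For KillerRed this is only grounds for checking, and no size can be predicted. Track carriers and background-matched noncarriers, each lit and unlit, as undisturbed hermaphrodites on food. If unlit carriers fall behind unlit noncarriers, try another line before interpreting a small ablation effect.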